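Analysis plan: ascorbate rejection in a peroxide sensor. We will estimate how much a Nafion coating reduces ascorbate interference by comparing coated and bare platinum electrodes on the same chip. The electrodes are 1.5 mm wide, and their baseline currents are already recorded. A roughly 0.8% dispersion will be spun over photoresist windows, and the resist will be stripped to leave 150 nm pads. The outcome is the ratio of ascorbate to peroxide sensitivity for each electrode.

The customary 1.5 µm resist allows tenfold clearance over the dry film but ignores the liquid, which is roughly 50 µm deep (150 nm divided by a solids volume fraction of 0.003). Nafion may dry across submerged steps and tear during stripping, making damaged coverage look like poor selectivity.

We will instead use 15–20 µm resist, whose deep wells help isolate each pad during evaporation. Because this choice rests on limited process experience, we will confirm intact, separate pads on a coupon and inspect every electrode before calculating ratios.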